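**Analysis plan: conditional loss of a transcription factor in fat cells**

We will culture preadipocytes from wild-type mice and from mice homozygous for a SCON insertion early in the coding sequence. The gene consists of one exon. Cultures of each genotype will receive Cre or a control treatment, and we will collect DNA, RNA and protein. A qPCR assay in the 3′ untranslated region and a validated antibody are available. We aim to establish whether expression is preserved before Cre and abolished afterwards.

The existing qPCR assay and a standard protein comparison will be used. Extra junction assays are needed when a cassette splits an internal exon, where its donor can join the next native exon and remove coding sequence unnoticed by distant primers. That route requires a downstream native acceptor. Our single-exon gene offers none, so there is no such junction to measure and no reason to apply a divisible-by-three rule to the insertion site.

1. We will confirm genotype and estimate the extent of recombination by genomic PCR, since unrecombined cells would continue to supply protein.
2. RNA will be treated with DNase, and every sample will have a control without reverse transcriptase. The qPCR primers cannot distinguish cDNA from genomic DNA.
3. After checking amplification efficiency, we will calculate ΔCt as target Ct minus reference Ct. Subtracting the mean ΔCt of identically treated wild-type cultures gives ΔΔCt, and expression will be reported as 100 × 2^(−ΔΔCt) percent.
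4. Artificial introns have not performed uniformly between laboratories, so routine RT-PCR across the insertion will check this one. Correct splicing gives the wild-type length, an unspliced cassette adds 189 bases, and the recombined remnant adds 55. Products will be sequenced.
5. Protein will be measured by immunoblot and normalised to total loading. This will decide knockout status, because a message from a single-exon gene can persist despite premature stop codons.
6. Each donor mouse will count as one biological replicate. RNA comparisons will be made on the ΔCt scale and reported with confidence intervals. Cre-treated wild-type cultures will show any effect of Cre itself.

We will accept the allele if unrecombined cultures have correctly spliced RNA and expression comparable to wild type, and recombined cultures lose the protein. Differentiation experiments will then proceed.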